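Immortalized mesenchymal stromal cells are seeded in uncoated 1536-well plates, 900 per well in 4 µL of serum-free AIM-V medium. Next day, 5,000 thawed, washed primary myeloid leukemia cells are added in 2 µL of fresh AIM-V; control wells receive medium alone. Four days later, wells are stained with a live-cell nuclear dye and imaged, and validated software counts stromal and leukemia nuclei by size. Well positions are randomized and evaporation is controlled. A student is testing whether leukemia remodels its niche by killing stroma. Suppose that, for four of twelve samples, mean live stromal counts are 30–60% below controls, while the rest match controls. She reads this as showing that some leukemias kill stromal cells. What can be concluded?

The measurement is the number of live stromal nuclei remaining after four days, relative to wells without leukemia. The question is what else, besides killing, could lower that number.

Position and evaporation are dealt with by the design. Controls receive the same volume of fresh medium, washing limits carryover from the freezing medium, and validated software makes confusion between the two kinds of nuclei an unlikely explanation. The reduction can therefore be taken as real, assuming it exceeds the variation between replicate wells.

A lower endpoint count demonstrates cell loss only if the control population stays roughly constant, as it would in a quiescent feeder layer. These stromal cells are immortalized, and no irradiation or other arrest is described. Serum-free medium may slow them, but it cannot be assumed to stop them. A deficit of 30–60% corresponds to only about 0.5 to 1.3 fewer doublings over four days. For example, if controls grew from 900 to 2,250 cells, a coculture that stayed at 900 would be 60% lower without a single death. Inhibitory signals or competition for nutrients in 6 µL could slow growth in this way, and either could vary among leukemia samples. The eight unaffected samples thus do not distinguish killing from growth inhibition.

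Counting also relies on living cells staying in the imaged plane. On uncoated plastic without serum, attachment may be tenuous, so some samples could make stroma detach or clump and escape the count while still alive. A live-cell nuclear stain at one time point records neither the deaths nor the whereabouts of missing cells. Even a fall below the starting count would establish loss without establishing its cause.

The supported conclusion is that four of twelve samples reduce the number of countable live stromal cells under these conditions. Killing remains possible but has not been shown. Claiming it would require following those cocultures and controls by time-lapse imaging with a death marker, and seeing excess deaths specifically among stromal cells.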